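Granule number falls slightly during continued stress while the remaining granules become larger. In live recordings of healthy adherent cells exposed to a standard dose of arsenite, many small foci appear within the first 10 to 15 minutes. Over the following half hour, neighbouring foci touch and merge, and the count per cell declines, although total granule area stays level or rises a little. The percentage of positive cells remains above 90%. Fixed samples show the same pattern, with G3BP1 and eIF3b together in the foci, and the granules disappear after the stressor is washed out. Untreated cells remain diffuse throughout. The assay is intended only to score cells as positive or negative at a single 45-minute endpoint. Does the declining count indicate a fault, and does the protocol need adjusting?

No, the declining count is normal stress granule maturation, and the protocol does not need adjusting. Many small foci form first and then fuse into fewer, larger ones. The recordings show those mergers directly, and the steady or rising total area fits with material being combined rather than lost. Colocalisation of G3BP1 with eIF3b, reversal after washout and diffuse untreated cells all support these being ordinary stress granules.

Fusion has little bearing on a positive or negative score, as the stable figure of over 90% shows. The 45-minute endpoint is a good choice because the response has plateaued and the larger granules are easy to recognise.

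Keep the same definition of a positive cell throughout, such as at least two or three distinct cytoplasmic foci, and score 100 to 200 cells per condition, ideally blind. Include untreated and arsenite controls in each run, and stagger additions when handling many samples so that each is fixed at 45 minutes.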